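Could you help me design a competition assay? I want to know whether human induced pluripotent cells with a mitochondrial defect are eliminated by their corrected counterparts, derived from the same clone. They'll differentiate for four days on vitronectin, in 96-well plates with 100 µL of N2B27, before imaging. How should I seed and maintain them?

Genetic background would be most people's concern, but your shared clone largely settles it.

Think instead about how many cells will live off that volume. Raising consumption without raising every supply can quietly halt whatever needs the scarcest ingredient. Archaea that oxidise ammonia can stop growing early when given more of it, probably because they finish the pyruvate that removes their peroxide waste.

Your equivalent of pyruvate may be proline. In differentiating mouse stem cells, it happens to be required for elimination, because it suppresses the losers' protective stress response. Packed wells probably deplete it, so you could wrongly conclude that your defect is tolerated.

I would start sparse, although this is only a suspicion for human cells and mouse results are inconsistent across labs. Try 10,000, 20,000, 40,000 and 80,000 total cells/cm², mixed equally, with monocultures at each density. Replace medium containing about 0.2 mM proline daily. Choose the density where coculture most reduces mutant expansion while monocultures thrive. If proline matters, omitting it from day one for 48 hours should rescue the mutants.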